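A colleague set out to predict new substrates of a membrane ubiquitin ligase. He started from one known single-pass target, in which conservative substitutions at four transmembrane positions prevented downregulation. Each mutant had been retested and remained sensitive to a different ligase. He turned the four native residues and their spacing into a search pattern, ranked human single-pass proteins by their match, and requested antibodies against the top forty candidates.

The order should wait, because the whole ranking assumes that the ligase needs those four residues. The mutants show only that certain replacements are incompatible with downregulation. An introduced side chain can hinder one ligase even when that ligase has no need for the original, so the search pattern may describe a motif that does not exist.

He can test this with the known target. He should exchange its complete hydrophobic segment for an equally long run of valines, sparing the boundary anchors, juxtamembrane sequences and cytoplasmic lysines. Once surface expression proves comparable, he should measure ligase-induced loss against wild type and a resistant tail truncation.

If the plain helix is downregulated normally, he should drop the ranking and scan the residues flanking the membrane on both sides. Any native valines in his pattern can be checked with polyleucine. If the plain helix resists while the other ligase still acts on it, a sequence requirement is credible. He should then add his candidate residues back, allowing for weak rescue, and build the search around those that help.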